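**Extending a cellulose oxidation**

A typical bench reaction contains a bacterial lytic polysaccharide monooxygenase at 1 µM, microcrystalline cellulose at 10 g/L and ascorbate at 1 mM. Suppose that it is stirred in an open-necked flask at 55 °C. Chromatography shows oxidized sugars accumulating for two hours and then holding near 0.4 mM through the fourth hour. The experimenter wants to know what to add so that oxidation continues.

The first supplement to try is fresh copper-loaded enzyme by itself. An LPMO can become inactive well below its melting temperature, leaving usable reductant and cellulose even after four hot, aerated hours. Replacing the ascorbate at the same time can reduce the yield, probably because excess peroxide attacks the replacement enzyme.

This penalty varies between enzymes, so measure it. Give separate portions the starting dose of enzyme, of ascorbate, or of both, and leave one untouched. Quantify oxidized products about 20 hours later, allowing for dilution. Omit ascorbate unless the combination outperforms enzyme alone.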